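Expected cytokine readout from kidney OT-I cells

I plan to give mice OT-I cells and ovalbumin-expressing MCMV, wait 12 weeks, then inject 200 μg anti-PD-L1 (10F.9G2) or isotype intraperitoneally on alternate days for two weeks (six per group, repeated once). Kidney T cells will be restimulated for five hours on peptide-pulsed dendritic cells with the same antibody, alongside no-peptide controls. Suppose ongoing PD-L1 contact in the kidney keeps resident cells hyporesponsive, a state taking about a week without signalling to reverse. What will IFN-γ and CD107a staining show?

If continuing PD-L1 contact maintains the hyporesponsive state, recovery requires that signalling be interrupted in the kidney for about a week. The five-hour restimulation is far too short to do that, so the outcome depends on the treatment in the mouse.

That raises the question of whether intraperitoneal antibody reaches PD-L1 inside the kidney. IgG passes from the peritoneum into blood within hours, and 200 μg is roughly 10 mg/kg, enough for plasma concentrations of tens of μg/ml or more. The kidney is richly perfused, and its peritubular capillaries let IgG into the interstitium where resident T cells sit, without any need for glomerular filtration. Even a modest fraction of the plasma concentration is well above what a high-affinity antibody needs to occupy its target, and alternate-day dosing replaces what is bound and cleared. Blockade should be established within the first day or two, leaving about twelve days without signalling, comfortably longer than the week required.

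The cells from treated mice should therefore have recovered before harvest. Keeping the antibody in the culture prevents PD-L1 on the dendritic cells from restraining them again. Cells from isotype-treated mice will have been receiving the signal until sacrifice, and a few hours outside the kidney will not reverse their state. IFN-γ staining will then report cytokine production, and CD107a will report degranulation, in response to peptide.

Expect a higher percentage of IFN-γ-positive, CD107a-positive and double-positive kidney OT-I cells in the anti-PD-L1 group than in the isotype group, probably with more IFN-γ per responding cell. Isotype cells should give a weaker but detectable response, and no-peptide wells should stay near background in both groups. The size of the increase cannot be predicted from these details, but its direction should be the same in both experiments.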